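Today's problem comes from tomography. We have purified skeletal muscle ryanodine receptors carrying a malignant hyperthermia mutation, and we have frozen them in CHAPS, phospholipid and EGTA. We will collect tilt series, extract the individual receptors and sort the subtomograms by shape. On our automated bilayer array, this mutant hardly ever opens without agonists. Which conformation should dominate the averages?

Most of you would say closed, following the recordings. But CHAPS with lipid can itself act as an activator, whichever way you image the sample. A mutant with weakened closed-state contacts may end up mostly open while wild type stays shut. So record both with a gentle push, say 2 mM ATP at 40 nM free calcium. If the mutant responds far more strongly, prepare for an open majority. The evidence covers few mutations, so freeze wild type identically and read your fractions only against it, never as physiological open probabilities.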